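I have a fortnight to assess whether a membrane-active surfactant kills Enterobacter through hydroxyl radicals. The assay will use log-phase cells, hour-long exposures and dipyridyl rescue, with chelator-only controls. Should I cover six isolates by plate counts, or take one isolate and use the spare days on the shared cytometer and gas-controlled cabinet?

Counting alone would have me infer that a process was switched off simply because I added its inhibitor. A second stress can change what an inhibitor does, and surveying more strains repeats that assumption.

If surfactant-damaged cells keep making radicals despite chelation, six failures to rescue would persuade me to discard a mechanism I had never tested.

With E. coli, dipyridyl can be innocuous alone yet amplify a membrane-active compound's radical signal, DNA damage and killing. Reports conflict, so Enterobacter needs its own check.

I'll take the single isolate. Three independent cultures will get solvent or surfactant with 0, 250 and 500 µM dipyridyl, followed by counts and hydroxyphenyl fluorescein cytometry with unstained controls. Failed rescue stays inconclusive unless the co-treated signal drops. Then I'll use the cabinet to compare anaerobic with aerobic killing and signal, leaving out the chelator.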